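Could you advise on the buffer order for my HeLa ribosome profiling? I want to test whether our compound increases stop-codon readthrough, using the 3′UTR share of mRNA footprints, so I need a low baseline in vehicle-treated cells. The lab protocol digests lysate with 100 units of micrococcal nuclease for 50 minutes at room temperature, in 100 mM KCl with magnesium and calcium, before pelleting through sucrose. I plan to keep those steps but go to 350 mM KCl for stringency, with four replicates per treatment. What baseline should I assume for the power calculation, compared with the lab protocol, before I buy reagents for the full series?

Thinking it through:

What would more salt normally buy? It strips loosely bound proteins and can dissociate ribosomes that lack a nascent chain. Both can contribute 3′UTR fragments. So the obvious forecast is a lower baseline at 350 mM KCl.

Could the baseline rise instead? I notice that the salt is present during digestion. Micrococcal nuclease works best at low ionic strength, and I expect 350 mM to slow it considerably. You are keeping the dose and time fixed. Salt also stabilises RNA structure. More untranslated RNA could therefore survive, either folded or held in protein complexes.

Would the sucrose step remove that material? It would remove small free fragments. But incompletely cut 3′UTRs can remain tethered to ribosomes or large particles and pellet with them. Any pieces of footprint size can then enter the library. This nuclease gives poor reading frame information, so those reads would be hard to separate from real readthrough.

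Which effect should win? Genuine 3′UTR ribosomes are scarce in untreated HeLa cells, so there is little for salt to remove. There is plenty of 3′UTR RNA for a weakened enzyme to leave behind. I think a higher baseline is more likely than a lower one, though results differ between labs and I cannot give a reliable factor. Four replicates would not remove that background, and it could obscure a modest drug effect.

So do not budget for any reduction. At 350 mM, assume a baseline above the lab protocol's, possibly by a wide margin. I would order for digestion at 100 mM KCl and base the power calculation on your lab's measured vehicle mean and variance. If you still want the higher salt, compare both buffers on a split vehicle lysate before buying for the full series.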